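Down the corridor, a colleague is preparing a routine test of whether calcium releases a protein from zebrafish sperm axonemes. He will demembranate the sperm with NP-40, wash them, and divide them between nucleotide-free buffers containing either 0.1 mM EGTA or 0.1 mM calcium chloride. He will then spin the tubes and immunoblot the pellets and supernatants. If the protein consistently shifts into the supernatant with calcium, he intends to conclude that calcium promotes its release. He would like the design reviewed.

The design is sound, and that result would support his conclusion.

Demembranated zebrafish sperm do give misleading calcium comparisons when they are reactivated with an ATP concentration chosen only in EGTA. Above 50 µM ATP, fewer cells beat, and the loss is greater at 100 µM free calcium. His washed axonemes, however, receive no nucleotides, and his measurement is the location of a protein. Neither high ATP nor its ratio to ADP comes into play, and nothing in the assay requires a flagellum to move.

He should divide each preparation equally, incubate the two tubes for the same time at the same temperature, and centrifuge them together. He should then load equivalent proportions of pellet and supernatant, with the customary tubulin blot to show where the axonemes went. The fraction released is the supernatant signal divided by the sum of the supernatant and pellet signals.

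He can proceed with the buffers as written and report the difference in that fraction between calcium and EGTA across his independent preparations.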